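Does a sample stop changing because you have made it cold? Mouse blood left on ice for two hours can lose most of its plasma arginine, probably because an enzyme keeps turning it into ornithine. Some tubes suffer much more than others, so no fixed correction works.

Or take respiratory syncytial virus used as an antigen. Within days in the refrigerator, its surface F protein can largely refold into another shape, although total F remains detectable. Each measurement ends up describing what the wait has left behind.

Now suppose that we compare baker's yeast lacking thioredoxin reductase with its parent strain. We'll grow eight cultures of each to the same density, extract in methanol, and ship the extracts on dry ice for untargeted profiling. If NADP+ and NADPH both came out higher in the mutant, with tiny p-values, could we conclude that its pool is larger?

Our travelling extract corresponds to the tube on ice, and the cofactors to the arginine or the original protein shape. They probably decay and interconvert during generic handling. If the parent's extracts lost more, the mutant would look richer, and all eight replicates could agree. In cultured cancer cells, untargeted profiling can get even the direction wrong. For yeast that is a suspicion, and we need to test it.

So call the rise provisional, and ask whether precursors and pentose phosphate intermediates support it. Then harvest fresh cultures quickly into cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Give them three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL, spin cold, and run targeted LC-MS that day. Yeast has a wall, so pilot the extraction for completeness. Spike each form separately into spare samples of both strains. If recoveries differ far less than the effect, report the targeted direction.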